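This is for choosing rewards in long two-choice training where context, such as background motion, biases perception. In simulated reward learners with a separate decision criterion per context, rewarding the physical stimulus erases the measured bias. Rewarding ambiguous trials randomly, always or never shrinks it to a substantially lower plateau. Monkeys' measured illusions can also decline over weeks to months.

Simulated learners shift their criteria because rewards disagree with their perception. Monkeys probably do the same, though their perception could instead be changing.

For simulated learners with constant perception, preserve the bias by putting the reward boundary at its online estimate. Interleave a perceptually neutral condition with the biasing contexts, and fit them jointly:

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Here x is the stimulus, Φ the cumulative normal and D a shared decision bias. Each context has its own lapse rates λ1 and λ2, noise S and perceptual bias P, with P fixed at zero for neutral trials.

Use moderately wide, informative priors, which reduce early fluctuation compared with flat ones. One option for motion direction is to center priors for P on earlier sessions' estimates, with standard deviations of 5–10 degrees. Start boundaries at the prior means and, once every stimulus has appeared in every context, update after each trial. Reward "right" when x exceeds the posterior mean of P and "left" when it falls below, leaving D out of the boundary.

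The fit counts any context-specific criterion as perception, so it cannot recover a bias already masked by learning. In simulation, it mistracks a drifting bias when separate criteria have a roughly animal-like learning rate (0.04 degrees per trial), but tracks accurately with a hundredfold slower learner or one shared criterion.

For animals, whatever the species or illusion, plot each context's bias relative to neutral from first exposure, adjusting for stimulus settings. If it shrinks, compare online and usual rewards on fresh, matched, counterbalanced contexts for about 30 sessions. Use an independent perceptual measure before attributing a decline to criteria or perception.

An animal can go through training without adopting separate criteria, even when contexts are clearly cued. Keep the usual rewards while the bias stays flat with tight error bars. If it declines, try the online boundary first, and adopt it if it preserves the bias where usual rewards do not.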